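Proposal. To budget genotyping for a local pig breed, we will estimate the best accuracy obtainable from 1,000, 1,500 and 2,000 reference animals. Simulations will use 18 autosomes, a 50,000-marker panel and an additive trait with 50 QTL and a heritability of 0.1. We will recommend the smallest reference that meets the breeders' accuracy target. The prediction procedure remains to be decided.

Review. This is a sample size calculation for a signal held in a few places. The data needed for such a signal depend on the analysis, because a method able to locate those places may get more from each observation than one that spreads its expectations everywhere.

GBLUP spreads its prior variance evenly over the panel, while a random forest probably benefits by homing in on the largest QTL. A curve drawn from GBLUP alone could thus lead you to buy more genotypes than necessary.

Please draw a curve for each. At roughly 50 additive QTL, a tuned forest can be the more accurate, and small references with low heritability are where it does particularly well, though support comes from a single simulation design. Nest the smaller animal sets within the larger, tune separately, and score both models against true breeding values in a later generation of 20 shared replicates. Include 100 and 5,000 QTL, since additional loci erode the forest's accuracy and scarcely affect GBLUP's. Budget on the forest only if the real trait's top regions explain enough variance to make the sparse scenario credible.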